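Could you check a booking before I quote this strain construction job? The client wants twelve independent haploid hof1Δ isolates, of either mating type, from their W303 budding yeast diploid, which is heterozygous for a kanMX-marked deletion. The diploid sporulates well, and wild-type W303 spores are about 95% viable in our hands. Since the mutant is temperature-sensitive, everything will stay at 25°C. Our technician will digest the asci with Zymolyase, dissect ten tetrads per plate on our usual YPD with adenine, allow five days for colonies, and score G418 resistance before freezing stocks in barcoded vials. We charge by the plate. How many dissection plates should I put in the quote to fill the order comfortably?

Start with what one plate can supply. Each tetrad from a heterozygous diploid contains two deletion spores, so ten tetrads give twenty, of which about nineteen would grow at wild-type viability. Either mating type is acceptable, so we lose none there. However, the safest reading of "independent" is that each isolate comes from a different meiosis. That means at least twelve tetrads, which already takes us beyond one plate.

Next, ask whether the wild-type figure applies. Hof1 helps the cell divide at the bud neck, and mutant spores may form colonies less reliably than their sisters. Once the needle sets a spore down, it must germinate and divide repeatedly without making any Hof1. If those first divisions fail, no colony appears however long you wait. The booking assumes that cool, rich plates give it the best chance, and there is no clue here that they might not.

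What goes wrong could only have been learned by trying it. In W303, hof1Δ spores generally die on YPD at 25°C, but most grow on synthetic glucose medium at 25°C. The evidence is thin and the cause unexplained. Still, a spare YPD plate offers no protection against a loss that affects every tetrad. Synthetic plates need all of W303's supplements, including adenine, and thirty tetrads on them should leave ample margin for twelve separate meioses.

Put three synthetic complete glucose plates in the quote, and grow the isolates on synthetic medium at 25°C until freezing, as YPD risks killing them. Have the technician count mutants on the first plate before continuing, looking for close to two per tetrad.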